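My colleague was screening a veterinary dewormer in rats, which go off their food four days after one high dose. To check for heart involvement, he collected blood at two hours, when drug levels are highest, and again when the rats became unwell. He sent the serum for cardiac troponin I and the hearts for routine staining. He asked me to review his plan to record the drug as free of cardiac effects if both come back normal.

I told him that normal results could not support that statement. His first bleed may have preceded any damage, and his second may have followed the end of marker release. Troponin can be high in an animal that is eating happily and back at baseline in a sick one whose heart is still damaged. Routine staining would not close the gap, because injured hearts can look normal by light microscopy.

I recommended new groups at about 24 and 48 hours, plus 6–8 hours if he can manage it. Each needs vehicle controls bled at the same hour in the same way, preferably from a vein. He should also put heart tissue into glutaraldehyde for electron microscopy, including tissue from rats euthanized when ill.

These times are borrowed from mice, where some labs see troponin fall after 36 hours and others find it raised at 48. He should check them with a rat time course. Meanwhile, the most he could write is that no elevation was detected at two hours or on day four.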